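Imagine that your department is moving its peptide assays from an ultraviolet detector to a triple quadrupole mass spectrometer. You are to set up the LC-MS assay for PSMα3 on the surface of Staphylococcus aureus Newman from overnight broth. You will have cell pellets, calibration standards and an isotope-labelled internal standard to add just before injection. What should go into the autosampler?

Use a wash of intact cells, and leave the lysostaphin in the freezer. You might expect opening the cells to give you everything. In these cultures, however, lysostaphin followed by 2% CHAPS leaves less PSMα3 in the cleared extract than washing does. The peptide may adsorb to released proteins or lipids, or proteases may destroy it. That question is open, but washing recovers more either way. Your new detector cannot count peptide that never reaches the vial, and a standard added at the end cannot correct an earlier loss.

Here is what you do. Spin 5 ml of culture at 2,300g for 20 minutes. Take up the pellet in 300 µl of 6 M guanidine hydrochloride, vortex for 10 minutes, and clear at 20,400g for 5 minutes. Those settings work, though they may not be the best possible. A 2% CHAPS wash works too, but detergent troubles electrospray. Water and 5 M sodium chloride will not do the job.

Next, prepare the supernatant for reversed-phase separation, add your internal standard, and divert the early salt to waste. Quantify against your calibrants and divide by the cell equivalents extracted.

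To look for breakage, compare equal cell equivalents of wash and cleared lysate by SDS-PAGE. A lysate is exactly right for this control. Remove the guanidine first, for instance by precipitating the proteins with 10% trichloroacetic acid, or it will ruin your gel. A wash lane with fewer bands argues against wholesale lysis, although it cannot exclude leakage of small peptides.

Finally, name your number carefully. The wash may leave some peptide behind, and subtracting it from a lysate will not tell you what was inside. Inject the prepared wash, and call the result extractable surface PSMα3.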